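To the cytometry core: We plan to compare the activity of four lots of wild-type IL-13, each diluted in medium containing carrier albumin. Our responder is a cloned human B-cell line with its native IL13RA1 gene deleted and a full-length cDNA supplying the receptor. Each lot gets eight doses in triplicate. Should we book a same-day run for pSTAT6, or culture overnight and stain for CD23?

Loss of dilute cytokine to plastic is the usual concern, but your carrier covers that. A subtler issue is that an early signal would stand for a whole response, which flatters any sample with a block further downstream. To distort a ranking, though, that block must differ among samples. It does among human donors, whose B cells carry varying amounts of a truncated IL-13Rα1 that permits STAT6 phosphorylation while suppressing later responses. For them we would rank on next-day CD23 over an untreated culture.

Your cells have no native gene from which to make that isoform, and every lot meets the same clone. What varies is the amount of active cytokine, which phosphorylation reports well.

Book the same-day run. Stimulate for 30 minutes alongside unstimulated wells, fix, stain for pSTAT6 and compare the lots by their half-maximal doses. You don't need the overnight culture.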